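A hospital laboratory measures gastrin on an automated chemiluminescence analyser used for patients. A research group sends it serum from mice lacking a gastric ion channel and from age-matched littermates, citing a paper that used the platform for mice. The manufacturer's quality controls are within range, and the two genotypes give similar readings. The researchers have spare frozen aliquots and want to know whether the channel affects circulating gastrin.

The calibrators and quality controls all test human gastrin, whereas the samples contain mouse gastrin.

Question 1. Why do the similar readings leave the matter open?

Nothing here demonstrates a response to the mouse hormone. A human immunoassay can miss established mouse hypergastrinaemia despite earlier publication. The evidence is slight and concerns one ELISA, so this analyser needs its own test.

Question 2. What should the researchers send next?

They should send sera from several known high-gastrin mice, such as acid-deficient mutants, with equally fasted, matched normals. Spikes and dilutions into the normal range are also useful, but cannot stand alone. Human spikes bypass the species question, and cross-reacting substances may dilute proportionally.

Question 3. How do those samples decide the outcome?

Subtract the normal group's mean log concentration from the high group's, calculate a Welch interval, and back-transform. Clear separation near the expected size permits the same analysis of the channel mutants. Absent or greatly reduced separation makes the original result uninformative, and the spare aliquots should be measured by a mouse-validated radioimmunoassay.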